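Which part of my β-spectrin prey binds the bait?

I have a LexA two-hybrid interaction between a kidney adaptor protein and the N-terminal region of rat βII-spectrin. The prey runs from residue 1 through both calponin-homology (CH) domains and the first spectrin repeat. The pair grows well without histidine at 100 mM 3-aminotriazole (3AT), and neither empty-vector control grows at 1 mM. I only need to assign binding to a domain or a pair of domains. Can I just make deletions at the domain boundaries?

Yes, go ahead. Boundary cuts mislead when the fragments all retain something that suppresses binding. In β-spectrins, the first helix of CH2 can do this, so a silent or feeble N-terminal prey would call for a construct lacking both CH1 and that helix. Your prey contains both and still supports growth at 100 mM 3AT with clean controls. Nothing is hiding this interaction, and you have plenty of signal to map with.

Use a structure or alignment to place the cuts between folds. Make CH1 alone, CH1 with CH2, CH2 through the first repeat, and the repeat alone. Keep the linker in the third construct, since a site can straddle that junction. Plate them beside the parent prey across 0–200 mM 3AT, including 1, 2, 5 and 10 mM, and give each an empty-bait control.

Report the smallest fragment that retains strong growth as sufficient for the interaction in yeast. Confirm that negative fragments are expressed before interpreting them, and read 3AT tolerance as a ranking rather than an affinity.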